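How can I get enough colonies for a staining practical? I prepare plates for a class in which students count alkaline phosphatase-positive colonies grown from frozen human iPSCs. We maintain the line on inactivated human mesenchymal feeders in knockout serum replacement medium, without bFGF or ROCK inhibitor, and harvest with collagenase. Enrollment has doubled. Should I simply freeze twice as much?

First try dissociating to single cells with Accutase, straining, and freezing one well per vial in your usual DMSO mix. On these feeders, that can outyield collagenase clumps without ROCK inhibitor, probably because sheer numbers offset poor survival per cell. Thaw onto the same feeder type and keep bFGF out, as it suppresses recovery here.

The evidence is slim and specific to this system, so compare both harvests before term. Divide each mean day-12 count of undifferentiated, stained colonies by the fraction of a harvested well plated, and use whichever yields more.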